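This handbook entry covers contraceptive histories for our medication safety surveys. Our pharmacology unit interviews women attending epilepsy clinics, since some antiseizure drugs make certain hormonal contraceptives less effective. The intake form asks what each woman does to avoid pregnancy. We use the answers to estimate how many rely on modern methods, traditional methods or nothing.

1. After the intake question, describe and ask about each remaining method, whatever the first answer was. Considerable modern use can otherwise go unrecorded, and even implant and injectable reports sometimes double with prompting.
2. Ask about the past month throughout, and log volunteered and prompted answers separately, so that the gain is measurable.
3. Define modern and traditional methods beforehand, so that results cannot influence the grouping.
4. Subtract weighted prevalence before prompting from prevalence afterward, counting every method. This preserves concurrent use, and the modern gain can rival the traditional one.
5. Repeat with only each woman's most effective method, and report both versions. Expect the modern gain to lead here, because a pill user who adds withdrawal remains classed as modern.
6. Request insertion or injection dates and compare interviewers when gains are large, because prompts may also produce false reports.
7. Pilot at each clinic and inspect gains by method. Experience elsewhere is mixed, and patients may answer differently from women interviewed at home.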